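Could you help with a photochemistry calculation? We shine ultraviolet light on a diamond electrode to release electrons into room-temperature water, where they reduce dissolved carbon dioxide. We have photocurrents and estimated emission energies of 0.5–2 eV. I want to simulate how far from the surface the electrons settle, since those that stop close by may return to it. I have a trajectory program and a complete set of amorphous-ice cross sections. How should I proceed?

Replace the elastic table with liquid-microjet mean free paths and draw deflections from the angular distributions that accompany them. The cross section is 1/(nλ), where λ is the path and n is 33.4 nm⁻³.

Ice values, even properly treated as isotropic, scatter too weakly and would place your electrons too deep. No single multiplier repairs the whole energy range.

Experience elsewhere is mixed, so test the program against photoinjection distances under 2.5 eV. Then launch 8–14 eV electrons in bulk water and look for the 7–8 nm root-mean-square separation inferred from radiolysis.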